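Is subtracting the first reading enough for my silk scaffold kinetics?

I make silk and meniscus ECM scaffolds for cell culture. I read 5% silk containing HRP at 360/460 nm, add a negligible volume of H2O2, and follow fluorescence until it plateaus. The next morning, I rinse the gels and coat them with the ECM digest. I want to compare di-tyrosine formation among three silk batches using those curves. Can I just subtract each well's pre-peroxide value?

Yes. Calculate F(t) − F(0) for each well, using the pre-peroxide value as F(0), since your addition causes no meaningful dilution.

That subtraction becomes unreliable when ECM is in the well while HRP and peroxide are reacting. The matrix's background can then fall for around ten minutes, so the starting value overstates the background later in the run. In that case, you would run ECM by itself with both reagents, zero it at its minimum, and compare the blends with their summed components.

Your ECM goes on the morning after the measurements finish. The wells you read contain only silk and reagents, so there is no ECM fluorescence to lose, and ECM-only wells would add nothing to this comparison.

Average the subtracted curves for each batch, show the spread among replicates, and compare their rises and plateaus. Keep the silk concentration, reagent doses, temperature and reader gain the same throughout. If you also want to compare gelation, test that separately, because fluorescence alone does not establish that a stable gel has formed.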